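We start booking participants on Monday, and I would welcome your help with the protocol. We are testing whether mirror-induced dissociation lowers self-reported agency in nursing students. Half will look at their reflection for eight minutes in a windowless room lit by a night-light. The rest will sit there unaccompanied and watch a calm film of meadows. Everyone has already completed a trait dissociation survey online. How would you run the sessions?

Replace the meadow film with a plain factual article, perhaps on the history of mosaics, read for eight minutes in the same room and light. Simply watching scenery alone in near darkness can make people with average or high trait scores feel unreal or detached, which could mask your mirror effect. Take separate detachment and absorption ratings at the start, after the activity and after the agency measure. Readers may well become absorbed, but their detachment should barely move. Support for reading is still thin, so confirm this across trait levels before trusting a null result.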